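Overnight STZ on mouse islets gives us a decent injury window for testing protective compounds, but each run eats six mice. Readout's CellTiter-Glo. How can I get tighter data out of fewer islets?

I'd switch to dispersed, reaggregated islets, because variation in islet size is probably your largest source of noise. Pool the islets, rest them overnight, dissociate gently with Accutase, and seed about 1,000 cells per well in round-bottom ultra-low-attachment plates. Spin at 200 g for two minutes and allow three to five days to form. Use one aggregate per well and six to eight wells per condition. Even allowing for losses, two mice may fill a plate, but retitrate STZ because sensitivity can shift.

If you need intact islets, use three to five size-matched ones per well, photograph them before treatment, and normalise to starting volume estimated from area. Normalising to final protein or DNA can cancel out the loss you want to measure.

Either way, use CellTiter-Glo 3D, shake for five minutes, wait 25 minutes, and read in white plates. Dissolve STZ immediately before dosing, keep glucose constant, and fill edge wells with PBS. Aim for about 50% injury and express protection relative to each plate's vehicle and STZ controls. Titrate in small steps, since in intact islets a dose only modestly above the beta-selective one can kill nearly every cell. ATP cannot tell you which cells died, so check once by flow cytometry, with insulin and viability stains, that your dose spares non-beta cells.

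Run the new format beside your current one once, with nicotinamide as a protective control, before cutting mouse numbers. Independent preparations remain your replicates, so three small runs beat one large one. Confirm hits in intact islets with a death stain, since ATP also reflects metabolism.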